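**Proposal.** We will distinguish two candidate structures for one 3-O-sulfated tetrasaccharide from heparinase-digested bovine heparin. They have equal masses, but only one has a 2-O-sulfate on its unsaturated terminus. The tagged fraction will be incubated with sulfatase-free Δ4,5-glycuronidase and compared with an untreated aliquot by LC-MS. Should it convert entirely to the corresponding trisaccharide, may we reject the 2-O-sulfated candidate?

**Review.** I paused over the use of digestibility to stand for a single structural feature. Reactions usually have several requirements, so real examples of a feature can fail to register. This enzyme often spares 3-O-sulfated tetrasaccharides that have a free 2-OH, probably owing partly to its preference for adjacent 6-O-sulfation. An argument from survival would overcall 2-O-sulfation, and would have to give way to sulfatase and ultraviolet evidence.

Your question, however, concerns a peak that is cleaved. The enzyme's other preferences can prevent a cut, but they cannot permit one through a blocking 2-O-sulfate, and your preparation has no sulfatase to remove it first. Other compounds in this heparin may well resist misleadingly without affecting that inference. Proceed as proposed, and on complete conversion, choose the candidate with the free 2-OH.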